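Keep only the moments when grid cells fire hardest, and recordings show a clearer doughnut-shaped activity pattern than simulations without oscillations do. Pick moments randomly, and the simulations win. Strong firing probably marks reliable rhythmic peaks in the brain, but mere noise in those models. What I take from this is that identical handling can decide a comparison between unlike things.

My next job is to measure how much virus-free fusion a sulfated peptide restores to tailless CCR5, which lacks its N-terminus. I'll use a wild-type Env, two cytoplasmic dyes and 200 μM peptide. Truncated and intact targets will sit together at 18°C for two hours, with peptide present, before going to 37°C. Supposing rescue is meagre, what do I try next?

I would have treated two different things alike and assumed that this was fair, when whichever lies further from its preferred conditions loses. My 18°C hold matches the sampling rule, and the truncated receptor matches the dataset it disfavours. I could blame the peptide for a shortfall caused by the cold.

Simply running both under each rule won't transfer, because intact CCR5 would start fusing in a warmer hold. Each needs its own arrest temperature. Truncated CCR5 engages better near 27°C, although that evidence comes from a peptide-independent Env, so I'll keep some 18°C wells for comparison.

I mustn't postpone the peptide, since engagement appears to be the slow step and to depend on it. I'll add it at mixing, hold the truncated targets for two hours at about 27°C, confirm that they haven't fused, and finish with two hours at 37°C, peptide still in.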